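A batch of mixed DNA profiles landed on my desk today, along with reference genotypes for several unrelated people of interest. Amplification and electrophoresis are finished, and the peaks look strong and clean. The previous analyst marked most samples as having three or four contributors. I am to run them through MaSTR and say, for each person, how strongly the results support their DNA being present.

Choosing four to be safe and quoting the "sub-source" figure would be easy, but that figure is the Simple LR. It loses track of contributor position between loci, and a spare contributor probably gives strangers more ways to fit. One too many can lift non-contributors above 1, however clean the peaks.

I want the Overall LR, even though it has been called "sub-sub-source". It equals (1/N) × Σᵢ Πₗ LR(i,l), the average of whole-profile LRs over N unknown positions, with i indexing positions and l loci. That addresses presence anywhere in the mixture and should leave non-contributors below or around 1.

After checking our version's definitions, I will run three and four contributors, report the Overall LR by name, and flag conclusions that differ. Duplicate runs should agree within roughly tenfold.

This behaviour has not been widely tested, so I will also compare both outputs on known mixtures, counted correctly and miscounted by one each way. Among simulated non-contributors, no more than about one in a hundred should reach 100.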